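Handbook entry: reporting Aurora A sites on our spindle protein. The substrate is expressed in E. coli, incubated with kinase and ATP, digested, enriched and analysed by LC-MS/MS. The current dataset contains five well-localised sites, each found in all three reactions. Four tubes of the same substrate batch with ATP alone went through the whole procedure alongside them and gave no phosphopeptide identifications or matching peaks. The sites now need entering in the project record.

Crediting every confident site to the kinase overcounts when bacterial substrate gives sporadic phosphopeptides by itself. Here, the replicated ATP-only tubes were empty, so proceed normally.

1. Apply the standard identification and localisation thresholds, because each position must be secure.
2. Assign all five sites to the kinase preparation, because they recur with it and never appear without it.
3. Record the control results beside them, so readers can see the basis.
4. Repeat those controls for each new batch, because experience with background is mixed across laboratories.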